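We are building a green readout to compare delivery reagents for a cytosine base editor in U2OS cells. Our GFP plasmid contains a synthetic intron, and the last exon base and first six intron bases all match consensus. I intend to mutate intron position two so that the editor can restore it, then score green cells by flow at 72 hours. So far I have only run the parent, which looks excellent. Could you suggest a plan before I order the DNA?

Add a second hit to the off state, either at intron position one or in a flank (the last exon base or intron positions three to six). Your single mutant will probably give a substantial green population without editing. Consensus flanks likely preserve U1 recognition, and transfection supplies enough copies for imperfect splicing to show.

1. Design several two-hit candidates with position two editable. Repair can leave position one mutated, since one donor mismatch is tolerated between intact flanks.
2. Order each candidate's predicted edited product too.
3. Test everything without editor in U2OS cells, including the parent and a transfection marker. The evidence covers only one intron in two cell lines, so let this test identify a pair that is fully dark before repair and strongly green afterward.
4. For each reagent, divide percent positive with editor by percent positive for the cloned product, using the same gates. Record intensity in case the percentage plateaus.
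5. Verify that nickase alone leaves the sensor dark.
6. Sequence edited plasmids, then rebuild and test bystander variants, because nearby exon edits can abolish fluorescence.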